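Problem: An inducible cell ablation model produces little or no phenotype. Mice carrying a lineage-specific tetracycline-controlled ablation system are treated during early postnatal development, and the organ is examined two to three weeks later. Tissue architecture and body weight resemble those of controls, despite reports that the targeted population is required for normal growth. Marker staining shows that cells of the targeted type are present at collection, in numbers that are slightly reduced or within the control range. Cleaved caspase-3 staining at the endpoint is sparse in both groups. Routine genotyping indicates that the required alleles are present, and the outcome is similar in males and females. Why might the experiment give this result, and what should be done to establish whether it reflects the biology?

Most likely, too few cells were killed, or survivors replaced them. The endpoint cannot distinguish these, because apoptotic cells are cleared within hours and young tissue can repopulate in two weeks.

1. Induction may have been inadequate, especially if doxycycline was given through the mother's food, water or injections, since milk probably delivers too little. Measure effector RNA during treatment and compare with pups dosed directly. Try 100 mg/kg intraperitoneally at P0 with the dam on 625 mg/kg chow, or pilot daily injections starting around 25 mg/kg, since ablation may need repeat dosing. Confirm that the system is Tet-On, since Tet-Off requires withdrawal and clearance is slow.
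2. The population may have recovered. Count cells before treatment, one to three days after induction, a week later and at endpoint, adding early caspase-3 or TUNEL staining and EdU. A dip and rebound indicates regeneration, which calls for prolonged dosing.
3. The driver may be mosaic or inactive at this age, or the effector silenced. Genotyping detects neither. Check coverage with a tetO reporter, and change lines if direct dosing still gives poor expression.

Start with one directly dosed litter collected at 48 to 72 hours, including treated littermates lacking the effector. If killing remains poor despite good injection technique and repeat dosing, use a lineage Cre with inducible diphtheria toxin receptor.

Normal growth argues that the cells are dispensable only if substantial depletion, ideally above 80 to 90%, persists through the relevant window. Confirm this with a second marker or lineage label.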